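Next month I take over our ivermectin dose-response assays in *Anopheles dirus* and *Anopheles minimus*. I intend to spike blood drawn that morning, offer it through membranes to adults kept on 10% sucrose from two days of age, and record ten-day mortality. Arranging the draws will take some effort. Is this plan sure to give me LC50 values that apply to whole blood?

Yes, for our colonies, because I'll be measuring in whole blood itself. The error I'm avoiding comes with spiked human plasma, which near the LC50 understates the kill in *An. dirus* and overstates it in *An. minimus*, even while feeding and control survival look normal. The reversal is unexplained, but fresh blood avoids it whatever the cause. I don't need a plasma arm or a conversion factor.

The diet is sound too. Ending any multivitamin syrup at 48 hours keeps the *An. dirus* LC50 near its sucrose-only value, whereas continuing until the fast would add about 70%.

I'll make hundredfold working solutions by diluting the DMSO stock in human AB-positive plasma in amber glass, then put 50 µL into 4.95 mL of blood. On average, that should land within a tenth of target.

Thawed blood is no backup, since too few of either species will take it. I'm keeping the plan, and if a donor cancels, I'll move the feed.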